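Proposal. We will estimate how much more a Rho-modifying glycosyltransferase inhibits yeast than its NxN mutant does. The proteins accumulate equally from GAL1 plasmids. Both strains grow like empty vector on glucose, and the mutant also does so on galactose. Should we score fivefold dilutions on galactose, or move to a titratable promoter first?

Review. An unstable mutant would be the standard worry, but the proteins accumulate equally. The design also relies on things being off, and leftovers can mislead: traces of a sugar-converting enzyme that probably pass a filter can make another enzyme seem to accept extra substrates. With potent glycosyltransferases, wild type can inhibit on glucose and the mutant on galactose, probably through leak and residual catalysis, leaving glucose as the informative plate.

That needs remainders large enough to affect growth, and your vector comparisons exclude both. Take the first option. Spot 4 µL of each dilution from an OD600 of 1.0, incubate for three to five days at 30°C, and read the difference on galactose, counting roughly fivefold per step.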